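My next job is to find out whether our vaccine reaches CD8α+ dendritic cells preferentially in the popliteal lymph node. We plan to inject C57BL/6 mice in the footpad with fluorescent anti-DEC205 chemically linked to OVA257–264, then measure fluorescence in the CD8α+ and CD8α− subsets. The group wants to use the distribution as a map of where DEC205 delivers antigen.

A quick map would assign to DEC205 some delivery that does not need it. This conjugate reaches both subsets in the draining node whatever the antibody's specificity. The peptide itself binds the cells, even on ice, through a partner that remains unidentified.

I should therefore use full-length ovalbumin genetically fused to anti-DEC205 lacking Fc receptor binding, which delivers selectively in mice. A longer coupled peptide also cleans up binding in vitro, but its benefit in animals is unproven. I must leave CpG off the fusion, since attaching it restores off-target binding.

Before injecting, I will put bare antibody, fusion and isotype fusion on both subsets at 30 nM on ice. A 15-minute pretreatment with 100 µg/ml unlabelled anti-DEC205 should abolish the fusion's signal. The isotype fusion also gets its own group of mice. If we later ask about cytotoxic T-cell priming, I will measure that directly against the same control, because uptake predicts it unreliably.

I am requesting the two fusions for the mapping experiment.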